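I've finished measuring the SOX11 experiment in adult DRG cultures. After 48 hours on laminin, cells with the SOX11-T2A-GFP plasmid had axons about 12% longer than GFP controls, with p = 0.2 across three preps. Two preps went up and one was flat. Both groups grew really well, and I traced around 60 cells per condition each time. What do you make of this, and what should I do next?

This is inconclusive. A modest benefit remains plausible, but my best bet is that the assay leaves little room to see one. Dissociation acts as an injury, inducing endogenous SOX11, and adult DRG neurons on laminin are growing near their maximum by 48 hours. Much of that growth may also start before the plasmid has had time to act.

I'd change the assay before adding preps. Allow three days for expression, then replate and measure regrowth at 16 to 24 hours. Compare your usual laminin with low laminin or CSPGs, titrated to roughly halve control growth. Include a positive control, such as 10 µM Y-27632 on CSPGs, and stain for SOX11 to confirm that green cells have more nuclear protein than GFP controls.

Keep about 60 cells per condition, traced blind, since extra preps will help more than extra cells. Fix the number beforehand using your observed variation (six is a reasonable starting estimate), and analyze paired prep means with a confidence interval.

Meanwhile, check your existing images for branching and for a trend with GFP brightness, treating both as exploratory. If SOX11 is clearly elevated and still does little where the positive control works, try four parts untagged SOX11 to one part separate GFP plasmid. SOX11 may well tolerate T2A, but a 2A link can weaken some factors, and staining won't reveal that. If that's also flat, move on or test it with a partner factor.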